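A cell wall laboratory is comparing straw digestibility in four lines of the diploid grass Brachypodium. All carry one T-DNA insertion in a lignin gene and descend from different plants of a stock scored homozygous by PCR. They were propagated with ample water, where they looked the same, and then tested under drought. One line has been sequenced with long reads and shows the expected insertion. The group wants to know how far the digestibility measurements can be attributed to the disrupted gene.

Consider what produces each observation. Genotyping PCR reports an insertion junction and the absence of the intact allele, and a large adjacent duplication can leave both unchanged. Selection by appearance removes only variants that show in watered plants. Several structures can thus persist in one stock, and each founder can transmit a different one without any crossover. One line's sequence therefore cannot establish another's, and the procedure follows from that.

1. Because structure passes through individuals and might change during breeding, record each founder and sample the generation used for the drought measurements.

2. Because each line is a separate draw from the stock, obtain long reads from all four and assemble each locus separately. This is the essential step.

3. A duplication longer than the reads can leave ordinary-looking flanks, but it still contributes extra reads. With k extra copies in a diploid, windowed depth divided by the genome-wide median is about (2 + k)/2. That gives 1 for no duplication, 1.5 for a heterozygous one and 2 for a homozygous one. Plot this across several hundred kilobases on both sides, and determine breakpoints and orientation from split reads.

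4. If a variant emerges, assay its breakpoint or copy number in individuals from each line and the stock. One random plant misses a type of frequency p with probability 1 − p, so n plants detect it with probability 1 − (1 − p)^n.

5. Because effects can depend on conditions, grow the parental stock under the same drought and score plants separately. Distinct classes suggest a mixture, though they do not prove one.

6. Because relatives can agree through a shared rearrangement, recreate the genotype with an independent allele of the lignin gene. Check that digestibility follows the knockout, and whether it cosegregates with any variant.

Elevated expression across adjacent genes supports a dosage effect, but neither identifies the responsible gene nor excludes an interaction with the knockout. This reasoning shows that relatives can differ, but the direct evidence is too thin to say how often. Describe any unexamined line as homozygous for the insertion, with flanking structure undetermined.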